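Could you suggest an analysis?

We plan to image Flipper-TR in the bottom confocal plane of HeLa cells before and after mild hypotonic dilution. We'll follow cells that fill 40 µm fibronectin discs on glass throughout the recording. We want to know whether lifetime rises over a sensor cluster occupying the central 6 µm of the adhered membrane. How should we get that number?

Happily. Whenever a slice can take in an adjoining surface, I ask whether that surface could supply the signal. On glass, cell outlines have a high-lifetime rim even when actin is arrested, probably because the slice includes rising free membrane, which reads about 0.25 ns above adhered membrane. That exaggerates edge tension.

Your cells will very likely have this rim, and swelling might change it. But it fades within 1–2 µm of the outline, and your region stays about 17 µm away. However strong the rim becomes, it contributes no pixels to your answer.

Simply draw a region over the cluster, pool its photons, and fit the lifetime identically before and after dilution. Then test the paired changes across cells.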